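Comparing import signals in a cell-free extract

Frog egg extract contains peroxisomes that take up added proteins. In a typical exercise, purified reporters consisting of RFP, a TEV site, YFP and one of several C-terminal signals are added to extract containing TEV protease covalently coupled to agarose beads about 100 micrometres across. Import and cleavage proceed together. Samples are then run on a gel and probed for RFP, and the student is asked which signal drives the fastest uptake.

Before treating uncut reporter as imported reporter, ask whether the protease can follow it inside. Peroxisomes take up folded proteins with their binding partners, so a soluble protease can probably enter on its substrate and go on cutting. In that arrangement a blot undercounts import, and one must image the released fluorophore and weight its brightness by compartment volume.

Here the enzyme is bonded to beads far larger than any peroxisome. It cannot enter, so import ends the reporter's exposure and the ordinary blot answers the question.

1. Wash the beads to remove uncoupled enzyme. Give every reaction the same amounts of beads, extract and reporter.
2. Include a reaction without beads, in which the reporter should stay intact, and one with an untagged reporter, which cannot be imported.
3. Incubate at a common temperature, mixing gently to keep the beads suspended. Continue until the untagged reporter is essentially all cut, so that surviving full-length protein represents protected material.
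4. Let the beads settle, withdraw the extract, and denature it promptly in hot SDS sample buffer. Removing the beads first keeps them away from reporter released by lysis.
5. Blot for RFP, and measure the full-length and free RFP bands within the detector's linear range, subtracting local background.
6. Calculate the imported fraction as full-length signal divided by the sum of the two signals.
7. Repeat with independent reactions and compare the signals at a single bead dose. If nearly everything is cut for all signals, use fewer beads and incubate longer. If nearly nothing is cut, use more beads.

The signal with the largest protected fraction imports fastest, because it has carried the most reporter to safety during the same exposure to protease. No imaging or volume correction is needed, since the bands already measure amounts of protein.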